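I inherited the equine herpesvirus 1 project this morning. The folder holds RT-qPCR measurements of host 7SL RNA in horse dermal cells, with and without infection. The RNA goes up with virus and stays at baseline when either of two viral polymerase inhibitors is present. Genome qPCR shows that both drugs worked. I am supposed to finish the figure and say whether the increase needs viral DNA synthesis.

These readings come from cells in which every new genome can become another transcription template. Each drug therefore removes both DNA synthesis and much of the viral RNA. Losing either could flatten 7SL, and a polymerase knockout would have the same ambiguity.

I need an existing strain that cannot replicate but still transcribes heavily. With HSV-1, I would request an ICP4 mutant. I can't assume the equine counterpart behaves alike, so I'll have to measure the output of whatever regulatory mutants I can borrow.

I'll run them beside mock, wild type and both drugs, recording genomes and 7SL. Equal amounts of total RNA will get spike-ins before ribosomal depletion, provided rRNA holds steady. My measure will be a million times viral reads over spike-in reads, since host shutoff makes library totals untrustworthy.

One mutant that raises 7SL with no genome amplification, confirmed by northern blot, would rule out a strict requirement. If all are negative and all transcribe weakly, my legend will say only that polymerase inhibitors prevent the increase.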